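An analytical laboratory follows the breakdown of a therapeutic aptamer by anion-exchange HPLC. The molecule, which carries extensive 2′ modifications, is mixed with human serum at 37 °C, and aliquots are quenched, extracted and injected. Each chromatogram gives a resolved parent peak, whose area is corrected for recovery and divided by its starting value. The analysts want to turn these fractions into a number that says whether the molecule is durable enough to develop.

When nucleases are far from saturation, the intact fraction follows exp(−kt), giving a half-life of 0.693/k. As an approximation, write k = a × s, where a is the serum's activity and s is the molecule's susceptibility.

One curve determines only this product. Since a can vary over tenfold among people, the same s can land on either side of any fixed half-life limit.

A reference incubated identically in the same serum shares a, which then cancels:

Candidate half-life / reference half-life = s(reference) / s(candidate).

Choosing a clinically validated reference, such as pegaptanib's oligonucleotide with matched PEG status, makes a ratio of one meaningful.

The cancellation is imperfect because sera contain mixtures of nucleases. Therefore, calculate separate ratios in at least three independent sera that were never heat-inactivated. Estimating k also requires observable decay, so collect aliquots from five minutes out to 24 hours, and seek more active serum if both curves stay flat.

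Advance a candidate whose ratio reaches one in the most active serum and whose lifetime in ordinary sera suits its use. Support for this threshold is slim, so confirm marginal ratios with fresh incubations.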